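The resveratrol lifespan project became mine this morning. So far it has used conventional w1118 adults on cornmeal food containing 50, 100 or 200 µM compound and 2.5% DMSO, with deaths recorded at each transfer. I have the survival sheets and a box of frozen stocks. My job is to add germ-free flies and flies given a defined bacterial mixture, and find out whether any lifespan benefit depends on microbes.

The usual move would be to keep the food unchanged for comparability and perhaps add a solvent-free arm. Its flaw is that germ-free adults can die from 2.5% DMSO that conventional flies put up with. Early solvent deaths could bury any benefit, and I might conclude that resveratrol needs bacteria to work. The extra arm would only tell me that I had wasted the cohort.

So I will build the design around 0.25%. Stock concentration is dose divided by solvent fraction, which gives 20, 40 and 80 mM, each added at 250 µL per 100 mL of food. The frozen stocks are ten times too weak for their intended doses.

I need to see the 80 mM stock fully dissolved before it goes through the sterilizing filter. Should crystals remain, my options are a smaller top dose, direct dispersal in food, or another validated vehicle. Extra DMSO would need its own germ-free test.

Next comes a pilot of vehicle against solvent-free cornmeal food in germ-free flies, ideally for the whole lifespan. That is slow, but support for 0.25% is limited to one strain and does not prove it harmless. I will keep the sexes apart in the records, since their chemical sensitivity can differ in either direction.

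In the main run, every dose and microbial condition gets the same reduced solvent level, including a fresh conventional cohort. Each condition also gets its own vehicle and solvent-free vials. I cannot skip these for the defined mixture, because restoring bacteria does not necessarily restore tolerance.

When the counts are in, I will overlay each pair of control curves. Poorer survival on vehicle means repeating with less solvent. If the pairs agree, I will calculate the lifespan change relative to vehicle within each condition and ask whether those changes differ.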